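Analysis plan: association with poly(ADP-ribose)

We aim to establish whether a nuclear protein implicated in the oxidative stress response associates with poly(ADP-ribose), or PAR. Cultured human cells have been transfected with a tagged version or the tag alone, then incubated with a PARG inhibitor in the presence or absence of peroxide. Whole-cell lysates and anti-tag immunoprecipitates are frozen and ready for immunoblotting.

Scoring an empty immunoprecipitate lane as "no association" could mistake missing polymer for missing affinity. An overexpressed stress protein can suppress PAR formation despite PARG inhibition, as CHD6 does. We will therefore blot the whole-cell lysates for PAR first, and interpret the immunoprecipitates only if induction is preserved relative to the tag alone. Otherwise, we will incubate fresh extracts with immobilized biotin-PAR and probe the retained material for the tag. Association will require recovery on PAR beads, none on biotin-only beads, and no recovery of the tag alone. Negatives will count only if a known binder is recovered.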